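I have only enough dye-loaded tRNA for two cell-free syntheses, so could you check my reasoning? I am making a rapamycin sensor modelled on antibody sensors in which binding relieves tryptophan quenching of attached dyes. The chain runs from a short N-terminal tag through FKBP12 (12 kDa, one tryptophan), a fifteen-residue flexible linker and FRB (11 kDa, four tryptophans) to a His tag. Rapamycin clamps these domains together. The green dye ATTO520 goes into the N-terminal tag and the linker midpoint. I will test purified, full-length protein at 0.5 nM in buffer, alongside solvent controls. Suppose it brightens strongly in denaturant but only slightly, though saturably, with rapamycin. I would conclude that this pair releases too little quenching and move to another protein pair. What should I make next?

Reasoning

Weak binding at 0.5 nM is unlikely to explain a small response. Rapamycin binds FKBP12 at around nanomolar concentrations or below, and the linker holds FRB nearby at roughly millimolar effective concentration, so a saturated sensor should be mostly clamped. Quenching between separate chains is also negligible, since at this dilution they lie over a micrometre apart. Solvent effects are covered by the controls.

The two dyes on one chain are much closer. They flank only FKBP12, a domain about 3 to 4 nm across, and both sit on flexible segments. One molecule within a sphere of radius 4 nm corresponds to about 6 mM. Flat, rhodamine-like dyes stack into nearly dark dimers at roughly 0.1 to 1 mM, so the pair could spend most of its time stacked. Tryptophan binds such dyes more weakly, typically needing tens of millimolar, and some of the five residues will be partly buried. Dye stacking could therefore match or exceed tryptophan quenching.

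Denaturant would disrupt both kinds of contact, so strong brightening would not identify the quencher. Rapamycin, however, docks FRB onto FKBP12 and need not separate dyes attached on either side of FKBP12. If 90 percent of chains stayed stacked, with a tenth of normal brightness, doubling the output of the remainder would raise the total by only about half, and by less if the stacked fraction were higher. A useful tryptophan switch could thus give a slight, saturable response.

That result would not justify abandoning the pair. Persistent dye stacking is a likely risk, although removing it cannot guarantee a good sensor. A lone dye would depend on tryptophan for its quenching, so the uneven counts now matter. Since that interaction is weak, the dye needs a high local concentration of accessible residues. The present order places the tag beside one tryptophan and far from the other four. Moving FRB to the front should improve the odds of contact.

More contact helps only if clamping disrupts it, and the calculation cannot establish that or rank the two labelling sites. Here the guidance is empirical and comes from few designs. FRB directly after a single terminal dye tends to outperform both the opposite order and double labelling, although binding still releases only a small share of the quenching.

Make the reversed chain next, with ATTO520 only in the N-terminal tag, followed by a short flexible spacer, FRB, the fifteen-residue linker, FKBP12 and the His tag. Confirm saturation against solvent controls, and treat the denaturant signal as a ceiling. A better response is probable, with roughly fifty percent brightening counting as success.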